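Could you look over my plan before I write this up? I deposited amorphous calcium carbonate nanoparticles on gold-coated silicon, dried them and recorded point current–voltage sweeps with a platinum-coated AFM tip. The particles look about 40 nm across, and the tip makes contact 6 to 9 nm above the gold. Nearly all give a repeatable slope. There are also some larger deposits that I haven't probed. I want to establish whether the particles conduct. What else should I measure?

The usual argument is that tunnelling reaches only a nanometre or two, so current at 9 nm must show particle conduction. However, leakage can make insulators look conductive at heights up to about 20 nm. Neither drying nor repeatability excludes it.

Results differ between labs for unknown reasons, and some setups pass almost nothing through a few nanometres. Your priority is therefore to measure your own limit.

1. Prepare vaterite as an insulating reference and gold particles as a conducting one, spanning your sample's heights, including the larger deposits. Keep the substrate, tip type and settings identical. Vacuum-dry everything overnight and measure in a dry atmosphere.

2. Take about 100 sweeps on bare substrate to establish the highest conductance you can measure.

3. Locate particles in non-contact mode and lift the tip between points. For every sweep, record h = z(tip in contact) − z(substrate). Your 40 nm diameter is not the gap.

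4. Fit G = dI/dV near zero bias, and plot G against h for all three materials.

5. Find the height above which vaterite falls to the noise while gold stays high. Interpret only sample points above this cutoff. If tall vaterite still conducts, suspect adsorbed water or contamination.

6. If your particles fall below the cutoff, probe the larger deposits or prepare thicker ones. Use topography to choose smooth, continuous pieces, ideally around 100 nm thick. Poor contacts in loose piles can hide conduction.

If every point is below the cutoff, or below about 20 nm without references, write that current was observed but could not be distinguished from tip–substrate leakage. That is where you stand today, with neither conduction nor insulation established. Conduction in thick pieces would support, without proving, conduction in single particles. The comparison will not give an absolute conductivity or identify the carriers.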